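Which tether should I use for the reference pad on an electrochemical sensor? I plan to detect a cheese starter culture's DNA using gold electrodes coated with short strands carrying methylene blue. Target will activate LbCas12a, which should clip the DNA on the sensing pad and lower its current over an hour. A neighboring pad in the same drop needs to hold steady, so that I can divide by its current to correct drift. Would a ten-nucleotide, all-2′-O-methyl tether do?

Use locked nucleic acid (LNA) at all ten positions. Activated LbCas12a still cuts short strands that are completely 2′-O-methyl or completely phosphorothioate. If your reference loses label along with the sensing pad, dividing one current by the other cancels part of the real response.

Full LNA protects short strands completely in solution, though the explanation is still open. An electrode surface is a different setting, and even solution results vary between laboratories, so qualify the tether like this.

1. Order the all-LNA tether and a plain DNA equivalent with identical attachment and label. Get fluorophore-quencher versions of both, plus fluorophore-only versions for a gel. Avoid partial LNA, as even a good pattern allows some cleavage.
2. Run the quenched versions in your sensor buffer, with and without target, for three hours. The LNA should track its no-target baseline while the DNA fluorescence rises. That rise matters, because dead enzyme makes any strand look protected.
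3. Confirm by gel. Combine 50 nM LbCas12a, 50 nM crRNA, 20 nM target and 500 nM labeled strand at 37 °C. Take aliquots at the start, at one hour, at three hours and the next morning, heating each to 65 °C for 10 minutes. On 20% polyacrylamide with 8 M urea, the full-length LNA band should persist without shorter products appearing.
4. Coat separate pads with each tether and expose them to the complete mix, again with and without target, for three hours. Here cleavage appears as falling current. Target should lower the DNA pad's current and make no difference to the LNA pad.
5. Compare the two kinds of pad without target. Their proportional drift needs to be similar for a ratio to correct it.

Once those checks pass, normalize each pad to its starting current and report the sensing value divided by the all-LNA reference value.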